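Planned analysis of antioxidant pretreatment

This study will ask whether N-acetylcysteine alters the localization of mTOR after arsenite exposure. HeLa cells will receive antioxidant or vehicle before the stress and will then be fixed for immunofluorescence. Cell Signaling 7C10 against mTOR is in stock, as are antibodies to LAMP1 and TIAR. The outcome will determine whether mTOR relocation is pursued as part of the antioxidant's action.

Each pool will be assessed with its own antibody: 7C10 with LAMP1 for lysosomes, and an antibody reported to recognize granule mTOR, probably Santa Cruz sc-1549-R, with TIAR. In arsenite-exposed HeLa cells, 7C10 marks late endosomes and lysosomes while another mTOR antibody marks stress granules. An unchanged 7C10 image therefore could not show that pretreatment leaves mTOR localization unaffected, or that granules lack the protein.

Both arms will undergo overnight serum starvation, one hour in 500 µM sodium arsenite, fixation in 4% paraformaldehyde and permeabilization in 0.2% Triton X-100. The two rabbit mTOR antibodies will go on separate sister coverslips, each carrying both markers.

Arms will be compared within each antibody, and locations reported under its name. Granule formation will be scored from TIAR, since cells without granules have no granule pool. Because cross-reaction remains possible in granules, an effect resting on that signal will be checked by mTOR knockdown. Relocation will be pursued if pretreatment changes either the lysosomal signal or a granule signal that passes this check.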